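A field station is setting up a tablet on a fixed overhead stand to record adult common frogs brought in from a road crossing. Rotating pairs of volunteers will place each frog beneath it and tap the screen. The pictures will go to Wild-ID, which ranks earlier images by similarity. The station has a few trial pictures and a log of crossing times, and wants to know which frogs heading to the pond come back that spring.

Each picture arises from light reflecting off a glossy, uneven, jointed animal. The tablet records pigment together with highlights and the shadows of muscles and skin bumps. Wild-ID then compares small areas of contrast and their arrangement, without knowing which are pigment.

A correct match therefore needs two conditions. The contrast must come mainly from markings, and those markings must be visible in similar positions. A fixed stand guarantees neither. Even a dried frog under diffuse light retains relief shadows, and its crouch tucks away leg pattern. Immersion meets the first condition by removing most shadows and highlights. Holding the ankles meets the second, which free swimming would spoil. The station's routine follows from these two needs.

First, rinse the frog in its own bath. Set an unpatterned tray beneath the tablet and add clean, amphibian-safe water sufficient to cover the animal, refreshing it whenever particles or bubbles show.

Next, one volunteer holds the frog by the ankles and briefly immerses it with its back facing the lens. The hind legs are brought gently backwards, with some bend remaining, no twist and no fingers over the shins. The other volunteer blocks direct light and captures the whole frog once the ripples fade, keeping the flash off.

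Finally, pick the sharpest image and apply the most revealing of several preset exposure curves, since skin tone can shift within weeks. Crop around the complete body and legs, fingertips included if necessary, and align every image identically.

Experience with this technique is confined to another species, camera and program, so measure its performance here. Submit confirmed recaptures to a database of working size with one true partner each. The false rejection rate is the number of partners ranked worse than k divided by the pairs submitted. Compute it at 1, 10 and 20 to decide how far volunteers should look, and include some frogs with no partner to reveal mistaken acceptances.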